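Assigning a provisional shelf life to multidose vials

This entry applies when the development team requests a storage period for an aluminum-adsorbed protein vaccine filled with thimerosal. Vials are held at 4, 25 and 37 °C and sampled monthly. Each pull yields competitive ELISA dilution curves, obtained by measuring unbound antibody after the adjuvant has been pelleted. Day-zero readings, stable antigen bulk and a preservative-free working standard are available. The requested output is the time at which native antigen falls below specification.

Base the estimate on references that contain the same preservative as the vials. Thimerosal enters the coated wells with the supernatant and can change both maximum signal and slope, apparently by acting on the coating or antibody. Against the working standard, this could inflate potency and lengthen the apparent shelf life. Day-zero normalization is not a dependable correction.

1. Titrate coating and antibody in a checkerboard, and select 1.5- to 2.2-fold dilutions, so that both plateaus are defined.
2. Compare unstressed curves with and without thimerosal. The working standard is acceptable only if they coincide.
3. On each assay day, formulate a reference from stable bulk, matching antigen, adjuvant, buffer and preservative. Add thimerosal at a fixed interval before testing. Read all vials, including refrigerated ones, against it, because a stored reference may decay and mask losses.
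4. Maintain a preservative-free arm with its own reference, since matching hides immediate preservative damage. Include antigen-free placebo dilutions to reveal interference.
5. Treat references and samples identically to equalize carryover. Block 1:1 for an hour in casein with 0.05% Tween-20, dilute serially, and rotate with antibody overnight at 4 °C. Pellet at 1,600 × g for three minutes and assay the liquid.
6. Fit the reference to signal = bottom + (top − bottom)/(1 + (x/EC50)^slope), where x is nominal concentration. Apply its plateaus and slope to that formulation alone. Percent remaining equals 100 × reference EC50/sample EC50.
7. Require matching curve shapes, 80–120% dilution recovery and relative standard deviations within 20%, because unreliable points distort the trend.
8. Trend quantifiable results at the intended storage temperature. Take the time when the lower confidence bound meets specification, which allows for scatter.

The fresh-reference scheme is reasonable but untested, and matching itself rests on brief heating with aluminum phosphate. Confirm that independently prepared references agree, and verify performance with your antigen, adjuvant and aged vials before assigning a date.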